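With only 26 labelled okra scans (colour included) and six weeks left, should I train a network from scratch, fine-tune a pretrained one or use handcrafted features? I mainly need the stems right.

I'd fine-tune a pretrained network, after spending the first few days on a handcrafted baseline. Okra's main stems are thick and fairly distinct, so the baseline may be all you need.

1. In week one, set up five folds split by plant. Train a class-balanced random forest on linearity, planarity, verticality, height and colour, calculating shape features at radii of roughly 5, 15 and 40 mm.
2. In weeks two to four, fine-tune a sparse convolutional U-Net, using plant-trained weights if available and indoor ones otherwise. Start with 2 mm voxels, cross-entropy plus Dice loss, and learning rates of 0.0001 for the backbone and 0.001 for the new head. Allow 100 to 200 epochs, with rotation, scaling and colour jitter.
3. In week five, compare stem intersection over union and stem length error, keeping the forest if it's close. That leaves a week spare.

Handcrafted features are the better choice if you lack a GPU or can't get the pretrained code running within three days. Training from scratch is worthwhile mainly when no available weights suit your inputs, and then I'd keep the network small. For PointNet++ with colour and precomputed normals, try unclipped jitter on training coordinates, with standard deviations of 0, 2, 4, 8 and 12% of plant height. Even shape-destroying noise can help, probably by discouraging memorised positions, so choose by validation stem scores. It may not suit the voxel network.

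Expect most confusion between stems and petioles, so check that those labels are consistent before training. Tracing a continuous path upwards from the plant's base often cleans up the remaining mistakes.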